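## SiR-actin can distort the shapes you measure

In live HeLa cells, SiR-actin causes membrane blebbing and bright actin aggregates within six hours, even at 100 nM. Adding verapamil, a common remedy for weak labelling, brings on aggregates and extensive blebbing as early as one hour, including in non-dividing cells. At 500 nM, SiR-actin also slows migration. Assuming that a low dose leaves cells unchanged is unsafe.

## Label with SiR-XActin

In HeLa cells, SiR-XActin labels more evenly and about five times faster. It largely avoids these artefacts, with no significant effect on migration or division timing.

1. Add SiR-XActin to the culture medium at 500 nM for routine staining or migration, or 1 µM for division, STED or long time-lapse imaging.
2. Omit verapamil.
3. Incubate for about two hours under normal culture conditions.
4. Image with excitation near 652 nm, without washing, and keep the probe in any replacement medium.

## Why the probes differ

Cortical actin controls cell shape, and SiR-actin derives from jasplakinolide, which stabilises actin filaments. SiR-XActin binds much more weakly, which may explain why it is gentler. It could instead stabilise filaments less per bound molecule. The switch works whichever explanation is right, but weak binding does not guarantee that another probe is safe. Verapamil inhibits drug efflux pumps, though why it worsens blebbing is not established.

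## Checking a different system

Compare cell shape and movement in labelled and solvent-only wells by transmitted light for the full experiment, and inspect the fluorescence for aggregates. If SiR-XActin alters the cells, first try reducing dose and illumination.

## Where this applies

The blebbing occurs in both Kyoto and ATCC HeLa stocks, but it is not universal. Neither probe causes blebbing in U-2 OS cells over 16 hours, although SiR-actin accumulates along their fibres. SiR-XActin labels U-2 OS, 3T3 and COS-7 cells efficiently without verapamil.

In fixed cells, SiR-actin stains without accumulations, while SiR-XActin is dimmer at 500 nM and washes out quickly. The artefact comparison is untested in primary cells, tissues, organoids and live pulse-and-wash protocols, so treat distortion there as an open risk.

For live measurements of shape or movement, default to 0.5–1 µM SiR-XActin, added two hours ahead, without verapamil or washing.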